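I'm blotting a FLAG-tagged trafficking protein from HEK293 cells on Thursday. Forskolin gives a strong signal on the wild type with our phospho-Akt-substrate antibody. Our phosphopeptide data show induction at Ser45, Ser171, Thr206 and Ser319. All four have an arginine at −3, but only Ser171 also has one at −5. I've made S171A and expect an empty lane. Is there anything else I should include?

Include combined mutants, because S171A will probably keep the band, perhaps weakened. The antibody does not strictly need the −5 arginine, so your other three induced sites may also bind it.

Compare wild type, each single mutant and combinations up to the quadruple, with and without forskolin. Normalize to FLAG, subtract the untreated value, and divide by the wild-type increase. Look for the combination that leaves only background induction. The precedent is thin and cannot tell you how much each site contributes, so measure that with this panel.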